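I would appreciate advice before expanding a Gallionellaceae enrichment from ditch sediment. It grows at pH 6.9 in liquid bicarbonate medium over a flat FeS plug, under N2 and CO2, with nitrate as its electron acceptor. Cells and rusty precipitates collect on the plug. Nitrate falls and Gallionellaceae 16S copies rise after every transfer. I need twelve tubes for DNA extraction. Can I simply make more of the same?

Yes, keep the flat plugs. Settling causes trouble when iron oxidizers need oxygen, because their oxides carry them down to the FeS surface, where almost none remains. Such cultures benefit from a slanted plug with an FeS-free shelf beside it. Yours respires nitrate in a tube that is anoxic throughout, so sinking takes it away from no oxygen supply, and dissolved nitrate can diffuse into the deposit.

Prepare twelve tubes with your current anoxic medium, keeping the plug volume, liquid depth and gas mixture unchanged. Add uninoculated controls and a few inoculated controls without nitrate. Resuspend the parent culture's precipitates before transferring, since many cells will be attached to them, and use your established inoculum volume and temperature.

Follow nitrate, nitrite and Fe(III) formation against the controls, and harvest at your usual transfer age. Collect the solids along with the liquid. Iron minerals can reduce DNA recovery, so check the extraction yield from one tube before processing the other eleven.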